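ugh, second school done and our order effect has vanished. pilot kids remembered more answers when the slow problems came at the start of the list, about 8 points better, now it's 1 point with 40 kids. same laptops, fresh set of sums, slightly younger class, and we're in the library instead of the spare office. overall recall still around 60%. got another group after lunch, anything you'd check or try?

I'd check the new sums first. The effect probably depends on slow problems at the end making children hold earlier answers for longer, so it will shrink if slow and quick problems now take similar times. Younger children may also be counting through the supposedly quick ones. Recall at 60% makes floor or ceiling effects unlikely.

Over lunch, compare median solution times and accuracy for each problem type against the pilot, and check a few logged lists to confirm the new sums have the right labels and order. If the time gap has shrunk, go back to the pilot sums, provided this class can solve them. If it's intact, age or chance becomes more likely. I'd only suspect the library if there were noticeable interruptions, but seat children facing away from the door anyway.

This afternoon I'd use the pilot sums either way, keeping everything else the same and giving each child both orders, counterbalanced. If the effect returns, that points to the materials. If even the quick pilot sums are slow, use easier ones next time, such as adding one.

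Label this group separately, and compare confidence intervals before declaring the effect gone. Small pilots often overestimate, and 8 points and 1 point could both fit a modest true effect that needs more children to detect.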